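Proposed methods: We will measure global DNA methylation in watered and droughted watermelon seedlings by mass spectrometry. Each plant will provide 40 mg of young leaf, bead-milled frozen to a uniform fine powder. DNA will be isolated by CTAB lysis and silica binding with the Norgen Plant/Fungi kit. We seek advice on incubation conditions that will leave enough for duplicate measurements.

Review: Incomplete disruption is the obvious concern with small samples, but fine milling answers it.

Scarcity does, however, invite running a step as hard as possible, and side processes can then overtake the intended one. Polymer chemists find that surplus diaminopropane crosslinker lowers a network's softening temperature, probably because it loops back on itself and wastes attachment sites. The corresponding excess here is heat, which may bring polysaccharides into solution and impede DNA binding. It could cost you the duplicates.

Although that mechanism is uncertain, this kit recovers about a third less from young watermelon leaves at its standard 65°C than at room temperature. Please specify 500 µL Lysis Buffer L, 1 µL RNase A, a 20-second vortex and ten minutes at about 25°C, with two or three inversions. Treat both groups identically, and measure every eluate by fluorometry.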